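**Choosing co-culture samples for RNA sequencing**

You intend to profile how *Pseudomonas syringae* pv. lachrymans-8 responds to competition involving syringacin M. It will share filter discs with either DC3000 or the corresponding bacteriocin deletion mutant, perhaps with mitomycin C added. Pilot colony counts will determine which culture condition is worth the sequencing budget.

**Risk:** You could pay to sequence cultures in which the bacteriocin causes no detectable suppression. That is what happens on undried discs of this pair. Mitomycin C raises the bacteriocin's transcript levels but can still leave the target unsuppressed, so induction is a poor basis for choosing samples.

**Likely cause:** The protein may be poorly released, though this is unconfirmed.

**Remedy:** Build drying and regrowth into the pilot. Grow both 1:1 mixtures for 16 hours at 28°C. Take the discs off the agar and seal them above saturated MgCl₂ for four hours at room temperature. Transfer these and undried controls to fresh plates, then count selectively 48 hours after spotting.

**Verification:** Producer and mutant should bounce back comparably. Among dried discs, expect the target to grow less with the producer. These counts establish suppression, but do not identify the best moment to collect RNA.

**Action:** Sample during regrowth under the condition that gives suppression. Because drying is itself a stress, use equally dried, time-matched mutant mixtures as your sequencing reference.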